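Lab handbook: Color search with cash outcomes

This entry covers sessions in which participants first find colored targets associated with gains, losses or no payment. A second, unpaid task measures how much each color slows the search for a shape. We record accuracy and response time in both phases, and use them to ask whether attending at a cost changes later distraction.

The payoff for a miss decides whether attending is really costly. If missing costs more than responding, attention is rewarded.

1. Score all misses, including timeouts, as zero, so success avoids no penalty.
2. Give correct loss responses −10¢ (80%) or +10¢ (20%), making attention costly. Invert this for gain, and leave neutral unpaid.
3. Announce only that winnings and losses occur. Responding usually survives.
4. Always present the color with the fewest successes, to equalize learning opportunities.
5. Ask afterward what controlled payment. Purposeful withholding predicts loss capture, particularly in people citing color.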